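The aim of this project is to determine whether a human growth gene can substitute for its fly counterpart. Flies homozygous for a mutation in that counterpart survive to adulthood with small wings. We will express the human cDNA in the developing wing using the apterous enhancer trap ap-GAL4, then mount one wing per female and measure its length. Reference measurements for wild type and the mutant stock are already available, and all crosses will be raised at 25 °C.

The baseline will be homozygous mutants carrying one copy of ap-GAL4 and no cDNA. The existing mutant measurements cannot serve, because the insertion reduces the function of apterous, which wings need for growth. If it shrinks mutant wings further, a working human gene could appear inactive. If it enlarges them, an inactive gene could appear to work.

1. Raise the baseline group (D) alongside wild type (W) and mutants with the identical driver chromosome plus one cDNA copy (R).
2. Report the gain in mean length, R − D, with a 95% confidence interval as the primary outcome.
3. Express the proportion restored as (R − D)/(W − D).
4. Raise fresh driverless mutants (M) to estimate the insertion's effect, D − M, which is unknown in this background. Include cDNA-only mutants to detect leak.

A driverless baseline will be accepted for later work only if D and M agree within a narrow interval. Incomplete restoration may reflect correction of an enhancement caused by the insertion, so a claim of functional substitution will require confirmation with an unrelated wing driver.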